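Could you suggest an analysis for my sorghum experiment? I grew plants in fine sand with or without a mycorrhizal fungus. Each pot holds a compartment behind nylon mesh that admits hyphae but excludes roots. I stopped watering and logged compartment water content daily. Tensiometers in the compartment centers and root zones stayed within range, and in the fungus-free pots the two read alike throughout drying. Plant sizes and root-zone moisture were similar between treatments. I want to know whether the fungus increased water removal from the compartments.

A hasty analysis would understate the uncertainty by counting each daily reading as a replicate. With the pot as your unit, the ordinary comparison of treatments is right.

That comparison can mislead when drying soil, such as loam, loses hydraulic contact with mesh. Water is then stranded in the controls, and hyphae may merely restore flow that undivided soil would allow. The sign would be a control compartment staying at a higher potential than the root zone. Your control tensiometers agreed throughout drying, so water was not being stranded, and no barrier correction is needed.

For each pot, subtract the final volumetric water content of the compartment from its initial value, then multiply by compartment volume. Use the same interval for all pots. Subtract the control mean from the inoculated mean and give a Welch confidence interval. Confirm that hyphae entered the inoculated compartments and that the controls stayed uncolonized.

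Report the difference as the effect of inoculation on depletion in this sand, over the moisture range you covered.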